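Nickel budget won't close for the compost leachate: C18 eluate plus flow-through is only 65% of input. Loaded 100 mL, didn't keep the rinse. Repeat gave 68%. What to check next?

My best bet is nickel left on the cartridge, with the discarded rinse a close second.

1. Pass 10 mL of 2% nitric acid through a used cartridge. Methanol misses nickel held by silanols or stuck humics, so if it appears, count this strip as a separate fraction.
2. Repeat, keeping the rinse, which carries residual sample and weakly retained complexes. Add it to the budget.
3. Digest the input and all fractions alike, evaporating methanol first, and spike each. Poor spike recovery indicates matrix effects, so dilute or use standard additions.

If it still falls short, acid rinse the bottle and tubing, then digest the sorbent, especially if it remains brown, alongside an unused cartridge. Closure of 90 to 110% is good enough.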